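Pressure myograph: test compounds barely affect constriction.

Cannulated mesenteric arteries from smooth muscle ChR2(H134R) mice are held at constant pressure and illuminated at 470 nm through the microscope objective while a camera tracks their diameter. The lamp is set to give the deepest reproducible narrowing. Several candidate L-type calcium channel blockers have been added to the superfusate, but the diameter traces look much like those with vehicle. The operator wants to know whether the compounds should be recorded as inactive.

Setting the lamp for maximal constriction hides block, because strongly lit ChR2 apparently passes enough calcium to bypass L-type channels. It also alkalinizes the cells.

Measure irradiance at the vessel. Record plateau constriction from 0.01 to 7 mW/mm², with and without 1 µM nifedipine. At each intensity, calculate 1 − (constriction with nifedipine/control constriction). Retest the compounds on fresh vessels below the highest intensity where this reaches 0.95, accepting shallower narrowing. Exceed 0.1 mW/mm² only after verifying stable intracellular pH. Do not borrow a setting from another vessel type or rig.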